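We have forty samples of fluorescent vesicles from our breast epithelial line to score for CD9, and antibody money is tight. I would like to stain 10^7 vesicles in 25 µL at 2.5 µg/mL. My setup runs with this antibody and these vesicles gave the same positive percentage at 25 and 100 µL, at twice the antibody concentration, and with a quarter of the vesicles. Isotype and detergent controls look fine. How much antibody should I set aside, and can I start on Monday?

Yes, start on Monday. Small reactions cause trouble when a marker is sensitive to volume or vesicle input. CD63 positivity, for example, can fall about fourfold on going from 100 to 25 µL, even when extra antibody makes no difference. That is why a titration alone is insufficient.

You have already varied volume and input as well as concentration, and your CD9 percentage held steady. Use the small reaction with your usual controls. Each tube needs 2.5 µg/mL × 25 µL = 62.5 ng, so set aside 2.5 µg plus some for controls and pipetting losses.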